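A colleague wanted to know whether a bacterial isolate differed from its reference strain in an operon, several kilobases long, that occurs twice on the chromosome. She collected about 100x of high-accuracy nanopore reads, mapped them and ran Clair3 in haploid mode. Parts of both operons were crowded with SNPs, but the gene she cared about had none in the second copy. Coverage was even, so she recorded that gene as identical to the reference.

That entry should read "unresolved" for now. In long, variant-dense repeats, even accurate reads can align to the wrong copy, diluting real alleles until Clair3 reports nothing. Swapped reads can leave coverage even, and most other callers can miss the same sites. She should look for mixed base counts in both operons and rerun with Medaka, which may recover the SNPs, although evidence for that is thin. Above all, she should rebuild each copy from reads reaching well into unique flanks, or from a spanning assembly, and claim identity only if that sequence matches.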